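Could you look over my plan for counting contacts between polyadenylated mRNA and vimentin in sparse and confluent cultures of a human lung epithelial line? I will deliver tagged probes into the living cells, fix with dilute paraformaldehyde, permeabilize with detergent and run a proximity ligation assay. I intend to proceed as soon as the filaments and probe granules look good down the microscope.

A quick run would probably give sparse puncta that you could mistake for scarce contacts. In A549 cells, 1% paraformaldehyde with Triton yields less ligation signal than methanol with acetone, even in microtubule-stabilizing buffer, although vimentin staining and probe volume are similar. Expect this in your line, and judge fixation by the puncta. If solvents deposit RNA on filaments, some extra puncta would be artificial, so report relative values. Give both cultures 15 minutes of recovery after delivery, then 10 minutes in cold methanol and 2 in cold acetone.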